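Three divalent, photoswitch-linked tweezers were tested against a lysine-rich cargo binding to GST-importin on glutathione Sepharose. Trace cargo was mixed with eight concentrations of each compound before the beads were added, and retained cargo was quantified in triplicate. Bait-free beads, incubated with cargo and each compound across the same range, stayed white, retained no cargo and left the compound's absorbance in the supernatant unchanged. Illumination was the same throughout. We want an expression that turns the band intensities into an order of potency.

Begin with what a band represents. Its intensity reflects cargo held by the bait, plus any cargo held by the resin, and it responds to the concentration of compound left in solution. Tweezers that adsorb to Sepharose can disturb both relationships, and they would need comparing by solution anisotropy. Here the bait-free beads removed no compound and held no cargo, so the ordinary pull-down analysis applies.

1. Let C be free cargo, B free bait and I free inhibitor. At equilibrium, the bait complex has concentration CB/KD. Treating inhibition as a single masking event, the masked cargo has concentration CI/Ki.

2. Add the three forms to obtain total cargo, T = C(1 + B/KD + I/Ki). Because cargo is scarce and the resin takes up no compound, B and I are approximately the amounts supplied.

3. Divide the bait complex by T. The captured fraction is f = (B/KD)/(1 + B/KD + I/Ki).

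4. Identical washes should preserve about the same share of that complex in every tube. Within the detector's linear range, the background-subtracted band is therefore proportional to f. Correct each lane for its recovered bait.

5. Divide by the solvent lane, where I is zero. The proportionality constant cancels, giving y = (1 + B/KD)/(1 + B/KD + I/Ki).

6. Define IC50 = Ki(1 + B/KD). The expression becomes y = 1/(1 + I/IC50), which you fit to each compound's eight concentrations.

7. Inspect the residuals and calculate confidence intervals from the replicates. If a curve never falls to half, report that its IC50 exceeds the highest concentration tested.

The lowest IC50 identifies the most potent compound under these conditions, with unresolved values counted as ties. Since IC50 depends on bait loading, compare only matched incubations. Washing and divalent binding make the model approximate, so report the IC50 values without converting them to Ki.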